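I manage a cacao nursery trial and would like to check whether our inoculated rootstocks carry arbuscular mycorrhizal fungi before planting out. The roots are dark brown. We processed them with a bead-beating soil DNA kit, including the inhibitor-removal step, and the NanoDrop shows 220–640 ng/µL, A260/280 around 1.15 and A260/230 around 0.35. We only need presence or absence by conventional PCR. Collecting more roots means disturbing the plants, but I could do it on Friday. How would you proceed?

Leave the plants alone until you have tried amplifying what you have. Low ratios show that other substances absorb ultraviolet light, but they do not show that those substances will stop a diluted PCR. Phenolic-rich coffee roots extracted this way can yield the expected band with similarly poor spectra. That evidence is slim, and applying it to cacao is an extrapolation that one afternoon's PCR can check.

Choose several extracts, including the one with the worst ratios. Dilute each by its reading divided by 20, or 11- to 32-fold for your range. Although the readings are probably inflated, a short, multicopy target requires very little DNA.

Combine 2 µL with 1 µM each of AMV4.5NF and AMDGR in a 25 µL Taq reaction. Give it 35 cycles of 95 °C (45 seconds), 58 °C (45 seconds) and 72 °C (60 seconds). If you see distinct bands near 300 bp and nothing in the water control, screen the rest.

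For empty lanes, vary the template in both directions and spike a duplicate with amplifiable DNA. Young rootstocks may be weakly colonised, so stain some roots before declaring a plant negative.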